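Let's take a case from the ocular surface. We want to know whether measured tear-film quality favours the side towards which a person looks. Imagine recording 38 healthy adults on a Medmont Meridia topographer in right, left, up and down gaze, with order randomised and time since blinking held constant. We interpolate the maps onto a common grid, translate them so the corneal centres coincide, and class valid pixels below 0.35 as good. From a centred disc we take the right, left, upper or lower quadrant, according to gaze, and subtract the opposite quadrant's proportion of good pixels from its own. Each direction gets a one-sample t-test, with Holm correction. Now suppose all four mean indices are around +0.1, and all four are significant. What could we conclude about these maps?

I would first ask whether the quadrants themselves could produce a positive index. One might always score better because of lid shadow, nasal anatomy or slightly misplaced boundaries. However, your opposing gazes swap the roles of the same two quadrants. A fixed advantage of 0.1 for the right quadrant would give +0.1 in right gaze and −0.1 in left gaze, and the same holds vertically. Such a bias cancels within each pair, whatever its size, so it cannot make all four means positive. Equal quadrants of a centred disc also cover the same radii, and using proportions removes any simple effect of pixel number.

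What would not cancel is something that reverses with gaze. When the eye turns, the two quadrants present different angles to the instrument, are sampled by different rings and may lose different pixels. Translating the maps aligns their centres without equalising those conditions. This would need to move about one pixel in ten across the threshold in one quadrant, which is plausible with substantial rotation. It is therefore a possible cause of the pattern, alongside real redistribution of tears. It does not undermine your stated question, though, which concerns measured quality.

You could conclude that these maps have a gaze-dependent asymmetry: on average, the proportion of valid pixels classed as good is about ten percentage points higher on the side towards which the person looks, in all four directions tested. A fixed regional difference or the sector layout cannot explain that. The index does not tell you whether the aligned side improves, the opposite side worsens or both, which would need primary-gaze maps. If you later want to attribute the asymmetry to the tears themselves, image a cornea-shaped model eye at the same angles to measure the optical contribution.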